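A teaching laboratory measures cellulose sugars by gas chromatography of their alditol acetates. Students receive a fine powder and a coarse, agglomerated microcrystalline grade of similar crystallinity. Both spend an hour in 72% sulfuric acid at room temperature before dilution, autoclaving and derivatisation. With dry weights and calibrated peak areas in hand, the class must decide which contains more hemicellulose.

**Why might the sugar proportions mislead?**

Despite similar crystallinity, the agglomerates may dissolve incompletely. Their missing glucose makes hemicellulose look more abundant.

**How should the coarse sample be prepared?**

Ball-mill it, dry it and swell it for four hours at room temperature before diluting. Xylose and mannose should survive.

**How can students tell whether this worked?**

Four hours is only provisionally supported, so they should compare both times, looking for increased glucose with unchanged minor sugars. They should also total the anhydro sugars against dry weight and report any deficit, possibly several percent.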